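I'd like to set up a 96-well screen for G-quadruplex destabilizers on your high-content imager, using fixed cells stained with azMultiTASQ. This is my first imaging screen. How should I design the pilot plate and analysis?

I'd use the first plate to find out whether you can reliably measure suppression of a pyridostatin-induced rise, before adding library compounds. Don't rely on a simple drop in signal. In pre-extracted, fixed cells stained with azMultiTASQ, the reference destabilizer PhpC can itself raise counts, mainly in the cytoplasm, which can hide the suppression. This may vary with line and protocol, so measure it in yours.

Seed a flat, adherent line such as U2OS or HeLa at about 5,000 to 8,000 cells per well in a black imaging plate, aiming for 60 to 70% confluence at fixation. Fill the outer wells with PBS. Of the inner 60, give twelve each to vehicle (V), pyridostatin (L), PhpC (P), and PhpC plus pyridostatin (PL). Use six for no probe and six for DNase plus RNase. Scatter the conditions and match DMSO throughout. Start with 20 µM PhpC for one hour, then add 2 µM pyridostatin for four more. PhpC binds weakly, so use the lowest pyridostatin dose that reliably raises counts.

Beforehand, settle the fixation and doses in a few wells, and titrate the probe from about 1 to 20 µM, since it will drive your costs. Detect it with a DBCO dye, wash thoroughly because these dyes stick, and add DAPI and a whole-cell stain in a separate channel.

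Image at 40x, confocal if available, taking a short z-stack and enough fields for 500 cells per well. Set the exposure on the brightest condition and lock it. Segment nuclei and cytoplasm, excluding nucleoli, then record foci count and intensity in each, plus cell number and DNA content. Summarize per well, because wells are your replicates.

Look for L/V clearly above one and R = (PL/P)/(L/V) below one. A higher baseline shrinks ratios by itself, so also check that PL − P is smaller than L − V and that foci haven't merged. Repeat on two more days and test log R across days. Calculate Z′ between vehicle and pyridostatin. Above 0.5 is excellent, but 0 to 0.5 can be workable with replicate plates. If suppression is inconsistent, revisit dose and timing before scaling up.

In the screen itself, run each compound with and without pyridostatin and score it the same way. Flag wells that lose over 30% of their cells or shift in cell cycle. Confirm hits with a dose response and a biophysical unfolding assay, because a stabilizer that competes with the probe or saturates the response can also score as a hit.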